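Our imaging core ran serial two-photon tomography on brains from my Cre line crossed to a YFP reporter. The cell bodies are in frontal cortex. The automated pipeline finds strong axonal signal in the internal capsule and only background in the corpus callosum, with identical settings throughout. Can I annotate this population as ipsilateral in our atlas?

Leave that annotation open. The capsule shows that your pipeline detects dense bundles, but thin, isolated axons may carry too little YFP to register at all. Put a strong Cre-dependent AAV encoding a red label into frontal cortex on one side, making some injections large. After three to four weeks, rescan and inspect both the callosum and the opposite frontal cortex. Provided the red cell bodies are YFP-positive and confined to the injected side, red branches over there demonstrate a crossed projection, even if the midline still looks blank.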